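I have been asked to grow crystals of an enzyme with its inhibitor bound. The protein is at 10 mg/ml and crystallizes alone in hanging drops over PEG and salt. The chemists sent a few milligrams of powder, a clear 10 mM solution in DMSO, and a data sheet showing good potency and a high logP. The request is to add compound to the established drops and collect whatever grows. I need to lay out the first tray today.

The high logP is what catches my eye, because this compound will be at nearly 1 mM in salty water. Once diluted into the drop, DMSO loses most of its solvent power, and the inhibitor may precipitate heavily enough to prevent crystal growth. A clear tube cannot rule that out, so I want a second stock solvent on the tray.

I will make 1 ml of vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. That is 25% Cremophor, 24.5% ethanol, 40% PEG 400 and 5 mM Tris. The surfactant probably holds the compound in micelles after dilution.

The powder goes into this at 10 mM. Dividing 100,000 by the molecular weight gives me the microliters needed per milligram. For each drop I will mix 1 µl protein with 1 µl reservoir, add 0.2 µl stock, and seal it over our usual reservoir. Each starting concentration is the stock value times 0.2/2.2, so I get about 0.9 mM inhibitor and 2.3% Cremophor.

Matching DMSO drops go alongside, and both solvents get controls without protein and without inhibitor. Precipitate without protein points to insoluble compound. Precipitate without inhibitor suggests that the enzyme tolerates the solvent or reservoir poorly.

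If the DMSO drops fill with solid, I will change the vehicle before cutting the dose, since less inhibitor can mean lower occupancy. If they give bound crystals, DMSO stays. Either way I need an omit map, because a crystal may contain only protein.

The evidence for this recipe is thin, and I do not know which ingredients are essential. The paired drops will tell me whether it suits this enzyme.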